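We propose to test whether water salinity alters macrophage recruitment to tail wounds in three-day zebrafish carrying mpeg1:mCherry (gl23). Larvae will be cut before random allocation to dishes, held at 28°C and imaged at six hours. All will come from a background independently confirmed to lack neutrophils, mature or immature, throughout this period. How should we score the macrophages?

Review: Uneven cuts might seem the chief risk, but allocating larvae randomly after wounding keeps them from systematically favouring either group.

The obvious score relies on a single reporter, and such scores run high when a second population lights up. Ordinarily that would matter here. This line also marks some neutrophils, so one would add mpx:GFP and remove uniformly double-positive cells from the macrophage tally. That error requires neutrophils at the wound, however, and these animals have none to send.

I recommend the ordinary red-cell count. Take stacks through each tail, count from the end of the caudal vascular loop to the cut edge, and report the result as macrophages per larva.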